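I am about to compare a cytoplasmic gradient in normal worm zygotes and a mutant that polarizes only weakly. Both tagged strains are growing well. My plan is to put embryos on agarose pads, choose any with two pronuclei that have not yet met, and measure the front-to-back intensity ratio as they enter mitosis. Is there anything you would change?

Tighten your selection. Two separate pronuclei can be visible while polarity is still being established, and coverslip pressure at that time can scatter mutant results while leaving controls unaffected.

Let embryos polarize in the mother. Inspect them in transmitted light immediately after covering, and take only those whose maternal pronucleus is already migrating, or older ones that have not passed your measurement stage. Do this for both strains. If none qualifies, dissect more worms, and never wait for young embryos to catch up.

The evidence comes from one par-1 allele, so check yours by comparing early and late mounts.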